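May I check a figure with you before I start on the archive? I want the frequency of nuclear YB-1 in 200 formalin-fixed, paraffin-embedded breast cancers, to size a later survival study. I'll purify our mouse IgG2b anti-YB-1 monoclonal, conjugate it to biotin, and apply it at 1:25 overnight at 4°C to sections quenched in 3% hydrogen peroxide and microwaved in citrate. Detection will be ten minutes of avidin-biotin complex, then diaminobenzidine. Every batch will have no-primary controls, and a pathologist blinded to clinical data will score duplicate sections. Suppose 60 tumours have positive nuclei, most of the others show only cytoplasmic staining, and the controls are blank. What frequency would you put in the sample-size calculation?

Sixty out of 200 is 30%, so I am asking whether the staining could have pushed that count substantially either way.

Biotin attaches to lysines, and labelling one near the binding site can weaken an antibody. If that had happened badly here, I would expect widespread faint or blank sections. Instead, most of the tumours without nuclear signal show cytoplasmic staining, which is where most YB-1 normally sits. That is good evidence that the conjugate still binds, and I see no reason why biotin would selectively abolish recognition in nuclei. A modest loss of sensitivity could miss borderline cases, but those would also be missed in a survival study using the same reagent.

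In the other direction, citrate heating can expose endogenous biotin, which peroxide does not block and the avidin complex would detect. The no-primary sections receive that same complex, however, and they are blank. Provided they are retrieved identically and represent these tumours, that makes a sizeable contribution unlikely. Endogenous biotin is also mainly mitochondrial, so it is a poor explanation for 60 tumours with positive nuclei. Those controls do not prove the antibody's specificity, but predominantly cytoplasmic staining with a nuclear subset fits YB-1 and gives me no particular reason for suspicion.

I would put 30% in the calculation, with a 95% confidence interval of roughly 24–37%, and check that the study retains adequate power at 24%. That assumes all 200 tumours are scorable and that the later cohort has a similar case mix. I would keep the same antibody conjugate, retrieval and nuclear scoring threshold, since the figure describes positivity by this assay. For survival, the 30:70 split and the hazard ratio you want to detect set the number of events required, and the expected event rate converts that into patients.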